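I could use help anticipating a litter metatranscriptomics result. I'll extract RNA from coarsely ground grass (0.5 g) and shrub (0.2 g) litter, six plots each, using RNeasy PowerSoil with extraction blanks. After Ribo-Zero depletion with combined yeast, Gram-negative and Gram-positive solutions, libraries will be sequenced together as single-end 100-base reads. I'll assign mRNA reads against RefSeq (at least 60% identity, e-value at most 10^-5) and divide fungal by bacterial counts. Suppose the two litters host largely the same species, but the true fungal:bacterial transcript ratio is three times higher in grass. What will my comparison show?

Your measured ratio in each sample will be the true fungal:bacterial transcript ratio multiplied by the relative efficiency with which you recover and identify the two groups. That efficiency is unlikely to be one. Fungi and bacteria lyse differently, and litter fungi are less well represented in RefSeq, so more of their 100-base reads will probably go unassigned at your thresholds.

The question is whether this bias differs between grass and shrub. It could if one litter were dominated by well-sequenced fungi and the other by lineages with no close reference. Here the species are largely the same, and both litters go through the same extraction, depletion, sequencing and assignment, so the bias should be similar and mostly cancel when you compare them. Suppose, for illustration, that the true ratios are 3 in grass and 1 in shrub, and that fungal transcripts are counted half as efficiently as bacterial ones. You would measure 1.5 and 0.5, which is still a threefold difference. Shifts in which species and genes are most active may move that somewhat, but they would have to be large and consistent to erase it.

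The different starting masses also drop out, because fungal and bacterial counts come from the same extract. Likewise, leftover rRNA and any plant RNA reduce the number of useful reads without entering a ratio calculated from microbial mRNA. Comparing log ratios, with the six plots per litter as replicates, suits this proportional difference, and variation among plots will set the width of your confidence interval.

Your comparison should show a fungal:bacterial ratio roughly three times higher in grass than in shrub litter, even though the absolute ratio in each may understate the fungal contribution.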